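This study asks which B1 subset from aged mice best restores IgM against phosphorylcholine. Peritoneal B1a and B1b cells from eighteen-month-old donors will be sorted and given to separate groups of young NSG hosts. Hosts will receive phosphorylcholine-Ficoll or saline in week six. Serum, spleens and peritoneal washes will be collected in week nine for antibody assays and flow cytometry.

The primary analysis will relate each host's specific IgM to its recovered B1a and B1b numbers. Hosts given B1a cells can become mixed, so contrasts between arms, even adjusted for total B cells, may overcredit that subset. Because earlier evidence is slight and varies by laboratory, we will inspect composition in both immunized and saline hosts first.

B1 cells will be selected as CD19-positive, IgM-high, IgD-low, CD43-positive and CD23-negative before CD5 is examined against staining and wild-type controls. Each subset's proportion of live cells will be multiplied by the live wash count. If sorted phenotypes persist, the contrast between arms will stand.

Specific IgM will be plotted against B1a, B1b and total B1 numbers, with Spearman correlations overall and within arms. Given enough animals and counts that are not strongly correlated, we will fit log(specific IgM) = a + b × log(B1a + 1) + c × log(B1b + 1) and compare b with c. Otherwise, reporting will be descriptive.

Total IgM will verify reconstitution. Splenic antibody-secreting cells will also be counted, since responders leave the cavity and may lose CD5.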